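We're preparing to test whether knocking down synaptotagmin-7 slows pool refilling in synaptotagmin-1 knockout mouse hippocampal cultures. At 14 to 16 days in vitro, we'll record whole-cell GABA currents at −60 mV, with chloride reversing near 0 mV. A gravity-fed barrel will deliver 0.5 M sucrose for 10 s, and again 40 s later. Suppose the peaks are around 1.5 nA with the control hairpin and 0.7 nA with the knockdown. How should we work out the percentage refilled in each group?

Plan for the recording to change between applications. In cultured mouse hippocampal neurons with either of your deficiencies, access resistance, the resistance from pipette to cell, is about twice as high by the second pulse. The predicted result is a charge ratio that understates refilling.

First, cancel pipette capacitance and program a 5 mV hyperpolarization 100 ms before each application. Resistance is 5 mV over the peak capacitive current. Give both readings and their ratio for each hairpin.

Second, if the readings rise, run isotonic saline through the barrel onto fresh cells.

Third, and most importantly, compare each voltage error, current I times uncompensated resistance R, with your 60 mV driving force V. If R were 10 MΩ, your supposed peaks would cost 15 mV in controls and 7 mV in knockdowns. An identical rise should thus distort the controls more, which could hide slower refilling in the knockdowns.

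Fourth, for errors like those, begin by trying series resistance compensation, readjusted for each application. Also replace each current magnitude with I/(1 − IR/V), then remove the steady component and integrate. Use this to test your conclusion, since it presumes a linear conductance and neglects both dendritic errors and resistance changes during the application.

You may be wondering, "What actually makes the resistance go up, and would that change the plan?"

Hypertonic stress is the best guess, but flow from the barrel could be disturbing the pipette instead. A rise with isotonic saline means you should improve delivery or patch stability, while a rise only with sucrose points to the sucrose solution. The electrical consequence is the same either way, so the analysis doesn't change. With appreciable, unequal errors, report relative recovery at 40 s, and claim a knockdown effect only if it withstands the fourth step.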